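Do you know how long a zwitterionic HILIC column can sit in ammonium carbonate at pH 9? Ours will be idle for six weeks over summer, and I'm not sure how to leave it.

I wouldn't leave it in that buffer for six weeks. Overnight or a weekend is generally fine for a column rated to pH 10 or above, such as the polymer-based ZIC-pHILIC, but long exposure can age the phase, and salt can deposit if it dries. The silica-based ZIC-HILIC is only rated to about pH 8, so if that is yours, flush it today.

Disconnect the outlet from the mass spectrometer and run to waste at about half your usual flow, watching the pressure because water-rich mixtures are more viscous. Wash with 10 to 20 column volumes of 50:50 acetonitrile and water to remove the carbonate. Going straight to neat acetonitrile risks precipitating salt inside the column.

Follow with 10 to 20 volumes of 80% acetonitrile and 20% 5 mM ammonium acetate at about pH 6.8, the usual storage solvent for the SeQuant ZIC columns. For a 150 by 2.1 mm column, each step takes roughly 4 to 8 mL, or about an hour at 0.1 mL/min. Other brands may specify acetonitrile and water without salt, so follow the care sheet if it differs. Fit both end plugs firmly, label the column with the solvent and date, and keep it at room temperature.

Before you flush, run a standard mix or pooled QC and save the chromatogram and backpressure, so you have something to compare against. Once the column is off, rinse the buffer line and pump with water, then leave them in at least 20% methanol to discourage growth.

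When you return, make fresh ammonium carbonate, since it loses ammonia and carbon dioxide and its pH drifts. Run about 10 volumes of 50:50 acetonitrile and buffer, then 20 to 30 at starting conditions, followed by several QC injections until retention settles. If peaks are still shifted or broad, equilibrate for longer and then try the manufacturer's cleaning procedure before giving up on it.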